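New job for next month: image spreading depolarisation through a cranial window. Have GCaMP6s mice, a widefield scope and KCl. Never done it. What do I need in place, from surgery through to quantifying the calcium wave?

Start with a terminal preparation, imaging through thinned skull and applying KCl through a separate burr hole. Confirm now that your animal approval covers it.

- For surgery, you need a stereotaxic frame, drill, headplate, analgesia and feedback heating at 37 °C. Isoflurane at 1 to 1.5% works but reduces susceptibility, so consider urethane for frequency studies.
- Thin a 3 to 4 mm parietal window, cooling with saline because drilling can trigger a wave. Place the burr hole about 2 mm anterior, leaving the dura intact.
- Image at 2 to 4x with GFP filters and 5 to 10 Hz. Keep baseline near a fifth of camera range, as the wave is very bright.
- Record five minutes of baseline, apply 1 to 2 µl of 1 M KCl, and rinse once the wave starts. Leave at least 20 minutes between trials, and use 1 M NaCl as a control.
- Calculate ΔF/F and map each pixel's time to half maximum. Distance against arrival time gives speed, typically 2 to 5 mm/min. Also report amplitude and area.

Blood volume changes distort the later signal, so interleave green reflectance if duration matters. Analyse the first wave separately, and borrow a DC electrode initially to confirm the negative shift. If nothing happens, check for bone or clot covering the hole.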